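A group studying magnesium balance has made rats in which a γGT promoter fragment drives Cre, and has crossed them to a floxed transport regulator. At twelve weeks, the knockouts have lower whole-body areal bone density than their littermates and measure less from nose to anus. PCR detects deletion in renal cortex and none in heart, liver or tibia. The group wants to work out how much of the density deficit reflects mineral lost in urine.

Most people would first subtract the group means and assign the difference to the kidney. Consider, though, how the scanner builds its number. Areal density is mineral content divided by projected area, so:

D(total) = w × D(spine) + (1 − w) × D(rest),

where w is the spine's share of projected bone area.

A renal disturbance can alter both densities. A vertebral malformation can alter D(spine) and w, pushing the total either way while also shortening the trunk. One total cannot distinguish these causes.

Nor can the tibia exclude the second. Deletion passes from a cell to its descendants, and tibia descends from lateral plate mesoderm, vertebrae from somites, and cord from neural tube. In mice, γGT-Cre can indeed recombine in spine while long bone stays negative. That evidence is narrow, so these rats need their own check.

The procedure follows directly. Assay vertebrae and cord for excision in several rats, score tails, radiograph spines, and calculate density by region. If the spine is positive, regard total density and length as potentially confounded, and argue the renal case from excision-negative limbs plus mineral and hormone measurements.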